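A protein chemist naturally assumes that spinning a chilled mixture removes only rubbish. Yet when particles of the immune protein BAFF are mixed with excess soluble receptor on ice, nearly all the desired complex lands in the pellet. Nobody knows why, but keeping and warming the pellet recovers it.

An oceanographer likewise expects bacteria to pass through a prefilter rated at twenty times their width. A fibrous cartridge can nevertheless retain a third or more, probably within its thickness. The mechanisms differ, but in each case a preliminary step quietly takes away material that was meant to be studied.

**Exercise.**

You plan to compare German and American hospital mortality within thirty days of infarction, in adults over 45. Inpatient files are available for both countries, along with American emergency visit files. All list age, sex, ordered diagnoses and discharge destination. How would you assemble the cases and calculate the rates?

**Solution.** Becoming an inpatient is itself a preliminary step, and whatever it diverts is absent from every later calculation. Admission acts as the spin or the filter, and the emergency file is the pellet. Unlike the cartridge, this step diverts a tiny share of the total, under one case in a hundred, but that includes about a tenth of American deaths. Inpatient rates alone would favour the United States.

The reason is billing. A death shortly after arrival is normally an inpatient stay in Germany, but may be an outpatient visit in America. You cannot change this filter, but you can recover its contents. Count American emergency deaths without admission that have infarction listed first, E. With D inpatient deaths among N cases, calculate (D + E)/(N + E). Do not add patients transferred onward or released alive. Keep D/N for Germany, standardise by age and sex, and present the ratios with and without E.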